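A behavioural scientist might assume that a mouse kept alone will attend more keenly to others, and learn more from watching them receive a tone and shock. In fact, isolated C57BL/6J observers later show weaker fear learning. The cause is unknown, but the point is general: how subjects live beforehand becomes part of the measurement.

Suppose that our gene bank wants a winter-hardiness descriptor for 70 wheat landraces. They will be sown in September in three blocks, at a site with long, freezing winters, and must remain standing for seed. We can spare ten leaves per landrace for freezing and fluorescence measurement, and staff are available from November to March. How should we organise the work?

The collection date sets the plants' prior experience, as housing does for the mice. Here the appealing assumption is that newly hardened leaves, untouched by winter, give the cleanest reading. They actually predict survival weakly, so hardy landraces could be catalogued as ordinary.

With mice we avoid the harsher history, but with wheat we wait for it. Undamaged leaves collected after prolonged natural frost are better predictors, perhaps because their membranes only then reflect the tolerance of the plant.

1. Collect sound leaves across all blocks in late winter, before spring growth.
2. Bag them with ice, cool in darkness at 1.5 °C per hour to −18 °C, hold for four hours, and rewarm equally slowly.
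3. Dark-adapt for 30 minutes and record the fluorescence rise.
4. Check that landrace means for reaction-centre density, trapping and electron transport per cross-section all correlate negatively with dissipation. If so, enter provisional rankings. Otherwise, collect again later.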